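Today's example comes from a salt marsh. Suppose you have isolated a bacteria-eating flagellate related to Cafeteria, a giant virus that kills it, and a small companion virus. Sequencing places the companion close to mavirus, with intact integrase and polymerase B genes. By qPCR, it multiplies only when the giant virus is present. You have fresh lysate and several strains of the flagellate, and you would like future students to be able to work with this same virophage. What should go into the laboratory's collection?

You should aim to deposit frozen cells that carry the virophage in their genome. Your instinct will be to freeze the lysate, but free mavirus-like particles reportedly come out noninfectious. The evidence is thin, and your isolate may be hardier, so compare fresh and thawed portions. The cell route also requires integration and reactivation. It comes from a single Cafeteria strain, so treat these amounts as starting points.

Begin by choosing a strain that releases no virophage when the giant virus infects it. Otherwise, you could get a shifting mixture back. Keep your lysate refrigerated and use it within two weeks. Pass it through 0.22 µm filters twice, check that the giant virus is gone, and inoculate at several doses. Leave the giant virus out, because you need these cells alive.

Give them a week, moving 1 ml into 20 ml of fresh medium every other day. Then wash some cells and measure polymerase B copies per host genome, using qPCR standard curves. You want 0.1–0.3, where most carriers have just one copy. Dilute to 0.3 cells per 200 µl well, wait a week, and screen. Set up several plates, since each will give only a few positives. Freeze those clones and the parent strain by a protocol you have tested, and maintain the giant virus separately.

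How do you get particles back? Grow a thawed clone to about 7 × 10⁵ cells/ml and add 0.01–0.1 infectious giant viruses per cell. Once nine cells in ten are dead, filter twice and count DNase-resistant genomes. The yield will probably be small, so amplify once in the parent strain, with giant virus at 0.1 per cell and virophage at 0.01 or less. Too much virophage suppresses the virus it needs. Harvest the same way and refrigerate.

Finally, prove that a frozen vial works. Induce replicates alongside infected parent cells, confirm that multiplication requires the giant virus, and sequence what you recover.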